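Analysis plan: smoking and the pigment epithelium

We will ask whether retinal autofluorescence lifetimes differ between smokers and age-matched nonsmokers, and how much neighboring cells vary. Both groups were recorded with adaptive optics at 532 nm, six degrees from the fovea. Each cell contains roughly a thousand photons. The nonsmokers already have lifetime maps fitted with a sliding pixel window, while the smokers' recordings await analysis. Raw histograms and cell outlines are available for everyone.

Reusing the existing maps while fitting smokers cell by cell would be convenient, but could create a false smoking effect. Pooling a cell's photons tends to lengthen its fitted mean lifetime, possibly by revealing the slow tail.

We will therefore sum raw histograms per cell in both groups and fit two exponentials by maximum likelihood, requiring 300 photons. Because other laboratories report mixed results, and counts and estimator can matter, we will measure paired window-versus-cell differences ourselves. Single-cell comparisons will use phasors, each decay's normalized cosine and sine sums, because individual fit components repeat poorly.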